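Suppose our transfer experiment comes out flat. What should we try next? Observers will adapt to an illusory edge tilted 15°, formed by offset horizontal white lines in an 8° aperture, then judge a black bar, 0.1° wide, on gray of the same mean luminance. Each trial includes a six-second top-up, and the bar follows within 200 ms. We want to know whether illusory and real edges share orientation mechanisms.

Most people would blame decay, but with a top-up on every trial and so short a delay, there is little time for that.

Look instead at how many things change at once. You mean to swap only the feature being judged, yet its surroundings get swapped too. Aftereffects tend to weaken when the irrelevant parts of adaptor and test differ, possibly because adaptation is partly specific to the scene in which it develops. Equal average brightness doesn't prevent this.

Your observers adapt to a field full of stripes and are tested on an empty one. Transfer will be underestimated, perhaps to nearly zero, and you could end up arguing for separate mechanisms on the strength of a background change.

The next experiment should put the bar among lines like the inducers. Copy their orientation, width, spacing and luminance, along with the field luminance and aperture. Remove the offsets so that no illusory edge survives, place the lines midway between the adaptor's line positions, and draw the bar on top. Keep gray as a comparison, and add short lines orthogonal to the inducers at equal mean luminance.

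Counterbalance the blocks, and subtract each background's own unadapted subjective vertical from its adapted value. Then compare matched and mismatched shifts within observers, expecting even the matched one to be well below a bar-to-bar aftereffect.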